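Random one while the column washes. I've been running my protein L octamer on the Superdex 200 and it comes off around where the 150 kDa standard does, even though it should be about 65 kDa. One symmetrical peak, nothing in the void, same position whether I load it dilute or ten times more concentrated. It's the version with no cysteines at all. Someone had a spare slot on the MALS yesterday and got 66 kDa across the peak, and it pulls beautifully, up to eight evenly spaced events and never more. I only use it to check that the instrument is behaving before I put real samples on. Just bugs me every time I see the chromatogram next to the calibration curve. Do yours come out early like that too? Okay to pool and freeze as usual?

Yes, pool and freeze as usual. Eluting early is normal for a polyprotein. The Superdex separates by hydrodynamic size, and the calibration curve is made with compact, globular proteins. Eight domains strung together sweep out much more space than a ball of the same mass, so an apparent mass a little over twice the real one is unsurprising.

MALS measures mass independently of shape, and 66 kDa across the peak says you have a monomer. The symmetrical peak, its indifference to concentration and the ceiling of eight unfolding events all agree.

Write the elution volume and the MALS mass on the chromatogram, and use that as your reference for future preps on this column.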